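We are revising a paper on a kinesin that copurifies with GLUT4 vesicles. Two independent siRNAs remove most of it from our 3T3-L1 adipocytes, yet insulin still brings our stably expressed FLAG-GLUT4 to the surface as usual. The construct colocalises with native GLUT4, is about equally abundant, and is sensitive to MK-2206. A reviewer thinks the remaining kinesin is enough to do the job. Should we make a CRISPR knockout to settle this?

Repeat both siRNAs in parental adipocytes and measure endogenous surface GLUT4 before making a knockout. Tagged GLUT4 can have the right abundance, location and drug sensitivity while barely registering a depletion that impairs the native transporter. Residual kinesin is worth pursuing only after that possibility is excluded.

The same experiment can establish whether your FLAG data are interpretable.

1. Add around ten reference targets, including Trarg1, Vps45, Rab10, Stx6 and Stx16, plus a non-targeting control. Transfect differentiated parental and FLAG cells together and check that depletion is equivalent. Akt1/2 and Tbc1d4 make unreliable references.
2. Compare unstimulated cells with cells given 1 nM or 100 nM insulin for 20 minutes. Buffer with bicarbonate, as HEPES alone weakens the assay.
3. Apply LM048 to live parental cells in the cold, omitting glucose, and only then fix. Validate it by an insulin response of about fivefold and loss of signal with GLUT4 siRNA. Plasma membrane fractionation backed by glucose uptake is the alternative.
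4. Stain surface FLAG in the tagged line, and co-stain endogenous surface transferrin receptor in both. Quantify total GLUT4 separately so that degradation is not concealed by a ratio.
5. Express every measurement as knockdown/non-targeting within its line, cargo and dose. Plot FLAG-line responses against parental responses and fit a line with an intercept.
6. Trust the construct if its slope is close to one and replicate noise explains the scatter. A shallow GLUT4 slope with good receptor agreement points to the construct, whose values cannot simply be scaled up. When both are shallow, examine transfection and assay noise first.

If kinesin depletion lowers native surface GLUT4, revise your conclusion. If native GLUT4 is also unaffected, the knockout becomes a sensible next experiment. Reporter insensitivity is documented for only one construct and does not affect every knockdown, so either outcome is possible.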